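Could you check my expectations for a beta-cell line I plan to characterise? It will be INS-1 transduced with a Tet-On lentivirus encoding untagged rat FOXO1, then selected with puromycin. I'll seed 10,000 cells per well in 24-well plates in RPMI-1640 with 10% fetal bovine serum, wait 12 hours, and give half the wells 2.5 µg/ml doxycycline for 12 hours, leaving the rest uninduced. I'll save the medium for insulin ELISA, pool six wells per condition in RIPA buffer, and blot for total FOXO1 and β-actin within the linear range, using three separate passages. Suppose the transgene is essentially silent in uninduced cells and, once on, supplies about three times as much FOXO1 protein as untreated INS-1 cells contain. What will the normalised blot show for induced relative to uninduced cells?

I'll start with what the antibody sees. INS-1 is a rat line and the transgene encodes untagged rat FOXO1, so the endogenous and induced proteins should run together and be recognised equally. Uninduced cells contribute one unit, and induced cells contain that unit plus three more.

I do wonder whether doxycycline could shift the endogenous contribution. At microgram-per-millilitre concentrations it can inhibit mitochondrial translation, and FOXO1 responds to metabolic stress. But twelve hours is short for depleting existing respiratory proteins, and FOXO1 responds first through phosphorylation and localisation, which a total blot of RIPA lysate largely ignores. Even a 30% change in endogenous protein would only move the result to 3.7 or 4.3. It would have to disappear or double to move the answer by a whole unit, and I see no reason to expect either. Parental cells given doxycycline would document this, but the prediction doesn't hinge on it.

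Next I check whether there is enough material. Six wells give 60,000 seeded cells, with only modest growth over 24 hours. I'd roughly estimate 5 to 10 µg of protein, which is workable with a good antibody if you carry one small volume of RIPA through all six wells. Rinsing off the serum first will keep it from dominating that small sample. The uninduced band will be the faintest, but you've specified measurement within the linear range, and I wouldn't expect β-actin to change appreciably over this induction.

I expect a stronger FOXO1 band at the same position, roughly 70 to 80 kDa, with a FOXO1 to β-actin ratio about four times that of uninduced cells: one part endogenous protein plus three parts from the transgene.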